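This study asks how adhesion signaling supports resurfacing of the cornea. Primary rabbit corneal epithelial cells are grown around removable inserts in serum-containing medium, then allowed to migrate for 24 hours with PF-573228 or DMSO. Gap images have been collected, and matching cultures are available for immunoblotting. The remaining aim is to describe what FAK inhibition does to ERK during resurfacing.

We will blot both kinases at 1 and 24 hours, divide each phospho/total ratio by its time-matched DMSO ratio, and apply two-sided tests. FAK-pY397 will define successful inhibition. Testing only for an ERK decrease could miss the response, because in Caco-2 cells this drug can lift phospho-ERK well above baseline at both times while reducing FAK phosphorylation and movement. Findings vary among laboratories, and some systems show a decline or no change. These blots will therefore establish the direction in rabbit cells under our migration conditions.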